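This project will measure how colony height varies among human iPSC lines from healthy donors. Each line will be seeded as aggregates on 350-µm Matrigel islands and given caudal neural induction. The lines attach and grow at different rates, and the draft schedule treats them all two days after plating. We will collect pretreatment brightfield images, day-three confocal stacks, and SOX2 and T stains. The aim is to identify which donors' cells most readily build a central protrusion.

Coverage at induction will replace the fixed schedule. Confluent islands mostly develop into domes, so a common start time could make a fast-growing line appear unable to protrude.

We will calculate coverage as cell-covered area divided by island area, beginning the afternoon after plating. Treatment will start when most islands are at least about half occupied and still expose matrix. Cultures that have filled will be reseeded more sparsely. All lines will receive 10 µM SB431542 and 3 µM CHIR99021 for three days, with daily medium changes.

The primary outcomes will be the frequency and height of localized protrusions above a flat base, scored in side views. Colony-wide domes will be counted separately, whatever their height. A SOX2 center with a T edge will be recorded as its own outcome and will not serve as evidence of suitable density, since domes usually show it too.

Support for this coverage window is largely qualitative and comes mainly from one line. We will therefore calibrate every line at roughly 50%, 70% and 90%, with a deliberate confluent control, and compare donors at matched subconfluent coverage.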